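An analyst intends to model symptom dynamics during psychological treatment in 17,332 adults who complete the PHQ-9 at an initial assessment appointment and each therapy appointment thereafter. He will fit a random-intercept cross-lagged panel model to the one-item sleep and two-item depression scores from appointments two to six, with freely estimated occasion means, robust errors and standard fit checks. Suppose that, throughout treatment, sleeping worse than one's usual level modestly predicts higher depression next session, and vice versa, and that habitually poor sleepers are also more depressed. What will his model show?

His model should show small, positive cross-lagged paths in both directions, together with a positive correlation between the sleep and depression random intercepts.

The random intercepts capture each person's stable standing across appointments, so the tendency of habitually poor sleepers to be more depressed appears in their correlation. The cross-lagged paths then describe departures from those personal levels. Sleeping worse than usual will predict more depression than usual at the next session, allowing for current depression, and the reverse will also hold. Freely estimated occasion means absorb the average improvement during therapy, so that shared decline is not mistaken for one symptom predicting the other. With 17,332 people and five waves, even modest paths should be estimated precisely and be clearly significant.

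Starting at appointment two might seem to risk missing important early change. It would alter the conclusion if the links were confined to the first interval or worked differently there and he wanted to describe that period. Here they operate throughout treatment, so the four remaining intervals sample the same process. The model also allows the first included scores to vary and covary freely, accommodating what has happened before, and five waves exceed the three it needs. Omitting the assessment costs only a little information.

He can report a modest reciprocal relationship within people from session to session, alongside a stable association between people.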